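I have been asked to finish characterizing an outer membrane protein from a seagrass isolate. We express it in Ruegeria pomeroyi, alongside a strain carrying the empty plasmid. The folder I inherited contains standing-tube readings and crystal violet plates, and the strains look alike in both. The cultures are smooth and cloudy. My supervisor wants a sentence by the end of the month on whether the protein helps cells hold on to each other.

The usual move would be to repeat the settling assay and write "no effect", but settling only detects cells that meet, stick and sink unaided. An attachment that needs close contact could go unseen. Crystal violet won't rescue me, since it depends on attachment to the plate. I need to pack the cells together and watch how readily they come apart.

I'll grow both strains to late exponential phase and dilute them in growth medium to OD600 0.5. Then I'll spin 5 mL of each in identical 15 mL tubes at about 3,200 × g for 5 minutes at 4 °C.

Here I must resist habit. The supernatant stays in, and the pellet stays whole. Vortexing would destroy exactly what I want to measure.

The tubes go on a roller at 33 rpm at room temperature. At 0, 30, 45, 60, 90 and 120 minutes, I'll read three 100 µL samples from the top. These settings have had little testing across species, so I'll first adjust the spin and timing until my control disperses over several readings. After each run, I'll resuspend everything and compare total OD, in case growth or lysis differs.

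I need at least three independent experiments, with four-hour settling alongside. For each curve, I'll multiply every time interval by the mean of its two bounding ODs and add the products. Those areas go into a one-way ANOVA with Tukey's test, one value per strain per experiment.

A smaller area would suggest stronger cohesion, though packing or sticking to the tube could contribute. It wouldn't establish direct binding, bond strength or a natural role. To call it negative, I need confirmed surface display and a confidence interval for the difference inside a margin I choose now. I'll report the three assays separately. Today I can only say that suspended cells didn't aggregate under our conditions.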